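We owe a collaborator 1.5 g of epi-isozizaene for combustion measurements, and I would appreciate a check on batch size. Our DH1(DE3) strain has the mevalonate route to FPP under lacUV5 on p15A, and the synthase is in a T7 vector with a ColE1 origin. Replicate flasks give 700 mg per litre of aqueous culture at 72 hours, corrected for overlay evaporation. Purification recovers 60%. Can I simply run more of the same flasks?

Scaling directly from the current titre is standard, and it wastes culture when a trc-driven synthase is too scarce to consume the FPP supplied. Yours is already under T7 in a DE3 host, with moderate upstream expression, so go ahead as proposed. Each litre yields 700 × 0.60 = 420 mg of purified product, and 1,500 mg therefore requires about 3.6 litres. Grow 4 litres for a margin, keeping flask size, fill, overlay and induction unchanged, then pool the overlays and purify as usual.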